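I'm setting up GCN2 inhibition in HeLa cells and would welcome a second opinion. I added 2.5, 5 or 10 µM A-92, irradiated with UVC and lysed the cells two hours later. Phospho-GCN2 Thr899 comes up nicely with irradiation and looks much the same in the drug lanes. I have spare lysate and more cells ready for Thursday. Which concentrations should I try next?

Going higher is the usual instinct, but your doses may already work. A-92 can shut off eIF2α phosphorylation while sparing Thr899, and excess drug can provoke eIF2α phosphorylation itself.

Blot your spare lysate for phospho-Ser51 and total eIF2α. On Thursday, repeat the series, adding 1.25 µM and unirradiated partners for vehicle and every dose. Keep the lowest concentration that abolishes the UVC-driven increase in their ratio without raising it in unirradiated cells, whatever Thr899 shows.

Not every lab sees this pattern, so confirm that GCN2 siRNA gives comparable suppression.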